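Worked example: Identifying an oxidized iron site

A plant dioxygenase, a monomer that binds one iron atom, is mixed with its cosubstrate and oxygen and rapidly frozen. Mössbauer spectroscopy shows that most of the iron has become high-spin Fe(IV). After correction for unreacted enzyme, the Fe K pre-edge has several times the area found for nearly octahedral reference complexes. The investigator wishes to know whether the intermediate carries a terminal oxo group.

The spectrum supports a terminal oxo, and the ordinary comparison with references is appropriate. A 1s→3d transition is weak at a centrosymmetric iron. One very short, covalent Fe–O bond removes that symmetry, mixes 4p character into the 3d orbitals and strengthens the absorption.

This reading becomes ambiguous when two irons can share oxo bridges, because unequal bridge bonds can produce as much intensity as a terminal oxo. Such sites require an Fe–Fe distance and a Mössbauer test of whether the irons are alike. This enzyme holds a single iron, so it has no bridged core to offer a competing explanation.

Proceed by normalizing the sample and reference spectra to the same edge jump. Subtract the rising edge, fit the pre-edge peaks with the same line shapes throughout, and sum their areas. Repeat with several reasonable backgrounds, and carry the uncertainty in the Fe(IV) fraction into the result. Compare the area and energy with those of established mononuclear oxoiron(IV) compounds of the same spin state. If they agree, report the intermediate as a terminal Fe(IV)=O species.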